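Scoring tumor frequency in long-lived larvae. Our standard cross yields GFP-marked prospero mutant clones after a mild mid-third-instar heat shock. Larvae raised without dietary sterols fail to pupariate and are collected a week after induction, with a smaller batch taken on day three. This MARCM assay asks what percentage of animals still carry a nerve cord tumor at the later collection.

1. Dissect larvae without preselecting for fluorescence. By one week, many mutant neuroblasts are nearly dormant and have lost GFP, so a dark cord may still hold a tumor.
2. Stain for Miranda, which these cells keep, together with GFP, DNA and phospho-histone H3 to assess division.
3. Search the full depth of every cord for adjoining, supernumerary Miranda-positive cells. Call the animal positive even if the cluster has no GFP, since requiring green would create false regression. Accept nuclear Miranda.
4. Disregard lone neuroblasts at the usual sites in controls of identical age and diet. Position is the guide because old normal neuroblasts can resemble mutant ones.
5. Report cluster-bearing animals divided by animals examined. For each collection, also divide green cluster cells by all cluster cells to show how much label remains. No fixed correction can replace this.
6. Check that day-three clusters are labelled and uninduced cords are clear, because independent lineage evidence for this rule is lacking. Clones without surplus neuroblasts cannot be scored this way.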